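When can you trust a conversion factor? Food analysts correct egg allergen readings for the share their antibody assay misses. In baked goods, for unknown reasons, it misses more at trace levels, so a factor from a concentrated reference can clear an unsafe biscuit. A factor carries with it the properties of whatever it was measured on.

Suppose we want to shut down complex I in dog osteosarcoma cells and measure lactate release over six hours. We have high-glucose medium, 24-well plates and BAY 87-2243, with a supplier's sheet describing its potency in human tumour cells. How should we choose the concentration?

That potency belongs to one kind of cell, and we have another. Borrowed numbers make new material seem like the old. The human cells are our concentrated reference: if dog cells are less sensitive, we will mistake a partial lactate response for the full one. For dogs this is only a suspicion, but complex I doses do travel badly. This drug can need 20 µM in mouse melanoma cells where 1 µM suffices in human lines.

So titrate in the dog cells, from nanomolar to at least 20 µM. Uncouple with separately titrated FCCP, subtract the oxygen consumption left after rotenone and antimycin A, and take the lowest dose leaving almost nothing. However high it looks, judge its specificity by whether it spares the growth of matched complex I knockouts.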